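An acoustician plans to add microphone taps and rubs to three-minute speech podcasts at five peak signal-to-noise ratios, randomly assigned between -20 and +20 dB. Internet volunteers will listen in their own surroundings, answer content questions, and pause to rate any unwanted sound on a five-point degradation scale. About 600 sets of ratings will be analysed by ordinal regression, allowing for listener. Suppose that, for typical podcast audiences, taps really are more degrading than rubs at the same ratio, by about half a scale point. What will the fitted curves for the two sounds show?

Let's put the sound levels side by side, since room noise could mask our additions. Roughly, speech plays at 60 to 65 dBA and homes sit at 35 to 45. At +20 dB, the handling noise is around 20 dB below the speech and may be masked, but at 0 or -20 dB it is well above the room. To erase the difference, surroundings would have to hide the sounds across most of our range, which would also make the speech hard to follow. Random assignment spreads rooms across both sounds, and these are the rooms real audiences use.

Could we run out of scale? Both sounds may approach inaudible at +20 dB and very annoying at -20 dB, squeezing the gap. But ordinal regression accommodates those limits, and the middle levels remain informative. With about 300 ratings per sound and a spread of roughly one point, our standard error on the difference is around 0.1, well below 0.5.

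So we should see both curves improve as the ratio rises, with taps about half a point more degraded than rubs through the middle, and the curves probably drawing together at the extremes. The difference should be clearly detectable.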